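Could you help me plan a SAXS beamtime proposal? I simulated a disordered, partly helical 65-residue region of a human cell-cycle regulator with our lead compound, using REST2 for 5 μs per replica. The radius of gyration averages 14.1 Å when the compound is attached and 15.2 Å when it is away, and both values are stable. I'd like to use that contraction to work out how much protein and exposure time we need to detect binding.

Don't size the experiment on that gap yet. Unbound frames can be roughly 1 Å more expanded than a true ligand-free ensemble, even with stable averages, so your contraction could disappear. Simulate the protein alone with matching force field, box, ladder and length. Base the proposal on Rg(bound) − Rg(ligand-free), with blocking errors added in quadrature, and allow for incomplete occupancy. Also compare the ensembles' joint distributions of Rg and helicity. If compact helical states increase while mean size holds steady, a helicity-sensitive measurement such as NMR would test the prediction better.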